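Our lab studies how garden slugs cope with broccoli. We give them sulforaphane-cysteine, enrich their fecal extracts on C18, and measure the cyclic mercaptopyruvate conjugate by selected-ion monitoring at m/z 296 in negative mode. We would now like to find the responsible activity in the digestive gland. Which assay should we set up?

Most people would add a keto acid and pyridoxal phosphate to gland extract, clean up the reaction, and monitor 296. That could credit an aminotransferase with another enzyme's work. A 4-amino analogue that retains the cysteine nitrogen can convert to your analyte during C18 cleanup, and your acquisition does not monitor its main ion. This is known from only one beetle species, so test whether slugs make it.

Switch to full scan and inject freshly extracted feces with no enrichment, including samples from undosed slugs. Search for 295.025 ahead of the 296.009 peak, then see how enrichment changes the pair.

Follow with a feeding of conjugate synthesized from [¹³C₃,¹⁵N]cysteine. If the earlier compound keeps its nitrogen, both peaks will move to nominal 299 at their separate retention times. In that case, design the assay around amino-group oxidation, with L-amino acid oxidases as unproven candidates.

In either case, follow both products over time in unpurified gland incubations, varying oxygen and keto acid separately. Commit to aminotransferases if the amino form is missing even at early times and turnover depends on the keto acid.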